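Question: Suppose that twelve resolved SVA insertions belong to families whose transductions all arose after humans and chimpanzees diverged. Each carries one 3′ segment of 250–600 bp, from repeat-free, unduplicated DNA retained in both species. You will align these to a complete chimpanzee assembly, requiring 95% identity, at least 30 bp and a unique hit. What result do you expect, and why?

Model answer: Species divergence should not prevent alignment, since roughly 1% is well within the allowance.

The length and uniqueness conditions need more thought, because fixed expectations can exclude atypical positives. Similarly, cutting an immunoblot to claudin-23's predicted size can remove the real band, which runs higher in colon cells, probably as a complex. In human SVA surveys, these conditions discard transductions of as little as 9 bp, often the source's target-site duplication, and segments shared with sibling insertions in the reference.

Neither loss can occur here. Every segment is far above the floor, and any siblings arose on the human lineage, so chimpanzee contains only the original locus. I expect one strong hit for each segment. I would run the alignment as specified and accept those hits as the origins.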